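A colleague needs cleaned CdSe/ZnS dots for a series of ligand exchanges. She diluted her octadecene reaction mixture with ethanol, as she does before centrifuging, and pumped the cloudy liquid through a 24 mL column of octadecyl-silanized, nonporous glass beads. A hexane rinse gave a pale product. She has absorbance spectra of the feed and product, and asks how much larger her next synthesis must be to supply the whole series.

Load with methanol instead of ethanol before resizing anything. Methanol does not mix with octadecene, so the oil spreads over the beads and holds the dots in a film. Ethanol leaves less oil on the beads and makes agglomerates that do not stick by themselves. Scaling from her pale product would build that loss into every batch.

She should first inject a dye pulse and find VE, the volume that elutes 99.5% of its integrated signal. After conditioning with methanol, she should load 2 mL of crude together with methanol, at up to 10 mL/min, and wash with about 2 VE of methanol. Only then should she apply about 0.5 VE of ethanol, the stronger extractant, stopping early if fluorescence escapes. Hexane releases the product.

Recovery is product absorbance times volume divided by feed absorbance times volume, using dilution-corrected first-exciton peaks. The amount to synthesize is the amount needed divided by that fraction. Roughly 0.8 is a reasonable expectation, but the evidence is limited, so she should use her own value.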